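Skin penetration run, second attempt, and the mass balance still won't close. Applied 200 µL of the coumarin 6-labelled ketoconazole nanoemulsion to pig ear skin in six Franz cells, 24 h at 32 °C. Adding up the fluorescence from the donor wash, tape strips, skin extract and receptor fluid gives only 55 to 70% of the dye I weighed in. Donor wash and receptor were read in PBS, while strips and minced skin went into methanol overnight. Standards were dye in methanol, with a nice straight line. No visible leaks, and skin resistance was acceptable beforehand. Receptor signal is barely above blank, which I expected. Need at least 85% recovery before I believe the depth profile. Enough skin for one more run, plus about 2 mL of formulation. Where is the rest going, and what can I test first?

My best bet is that much of the missing dye is in your donor wash, being under-read. That fraction usually holds most of the dose, and coumarin 6 in PBS, whether in droplets or aggregated, can't be quantified against methanol standards. Dilute equal aliquots of formulation in PBS and methanol and compare them. If you kept the washes, dilute them at least tenfold in methanol, rinse their tubes with it too, and reread against matched standards. Two dilutions should give the same calculated amount.

If that doesn't close the gap, check these in order:

- The formulation may contain less dye than you weighed in. Dissolve 20 µL aliquots in methanol in triplicate and use that measured content to define 100%.
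- Dye may be stuck to the apparatus, since coumarin 6 adsorbs readily from water. Rinse both chambers, the seals and any covering film with methanol and count those rinses.
- One overnight extraction may be incomplete. Sonicate the skin and strips in fresh methanol, repeating until little more comes out.

Before using your last skin, run a 24 h mock cell with foil in its place. Also spike offcuts and blank tape with known amounts of formulation, leave for several hours and extract. Poor mock recovery points to the apparatus or washing, while poor spike recovery points to extraction or quenching. Adding dye to finished blank extract separates those two, as only quenching lowers that reading. All this takes under 0.5 mL, leaving 1.2 mL for six cells.

For the final run, weigh each dose, protect everything from light and read every fraction in matched solvent. Low receptor signal is plausible, but PBS is a poor sink for this dye, so it doesn't prove that nothing could cross.

If recovery stays below 85%, assay ketoconazole in the same fractions by HPLC. That is worth doing anyway, because the dye's depth profile need not match the drug's.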